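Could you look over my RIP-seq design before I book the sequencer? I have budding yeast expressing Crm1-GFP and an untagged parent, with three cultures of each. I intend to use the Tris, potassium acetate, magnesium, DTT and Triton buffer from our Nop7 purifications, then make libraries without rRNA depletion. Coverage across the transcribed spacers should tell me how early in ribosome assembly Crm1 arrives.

Reusing an assembly factor buffer is the usual choice, but it can leave Crm1 without any associated pre-rRNA, including nucleolar 35S. Deeper sequencing cannot restore what washed away.

Bind and wash in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors and 0.2% final NP-40 Alternative. Adopt the whole formulation. You need no added Ran.

Chill cultures for five minutes with 0.1 mg/ml cycloheximide. Lyse in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA and 1 mM DTT, keeping the cycloheximide. Combine 15 A260 units of cleared extract in 250 µl with 500 µl phosphate buffer plus RNase inhibitor. Rotate with 25 µl anti-GFP beads for two hours at 4°C, wash four times, and reserve one fifth to check the bait.

Support for this recipe is limited and qualitative, so try both buffers on one split extract before making libraries. Require enrichment of the known pre-40S and pre-60S cargoes before interpreting missing early precursors.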